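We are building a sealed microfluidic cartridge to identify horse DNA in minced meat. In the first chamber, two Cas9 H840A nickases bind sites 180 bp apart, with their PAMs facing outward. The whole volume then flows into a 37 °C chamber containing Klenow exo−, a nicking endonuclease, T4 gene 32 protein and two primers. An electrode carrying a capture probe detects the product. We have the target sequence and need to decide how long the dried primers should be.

Nothing between the chambers removes Cas9, so it should still be on the DNA when copying starts. Primer length follows from that.

Write each primer, 5′ to 3′, as N + F + O. N carries the nicking site, F complements the exposed flap from protospacer position 16 to PAM-distal position 1, and O continues along that strand into the DNA between the sites.

Primer A binds its flap and is extended toward site B. If the Cas9 there stops Klenow, the new strand ends at that protospacer's inner edge. It therefore contains the complement of O(B), but none of F(B). Exponential growth requires primer B to copy this strand, so the relevant quantity is Tm(O). The same holds in reverse.

The customary Tm(F + O) counts about 16 pairs that cannot form. Gene 32 protein weakens those remaining, which calls for a margin above 37 °C:

**Nearest-neighbor Tm(O) > 50 °C for each primer.**

Lengthen O until this holds, usually at 15–25 bases. F needs little tuning. The blockage is inferred and the threshold empirical, so try several overhang lengths before drying a batch.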